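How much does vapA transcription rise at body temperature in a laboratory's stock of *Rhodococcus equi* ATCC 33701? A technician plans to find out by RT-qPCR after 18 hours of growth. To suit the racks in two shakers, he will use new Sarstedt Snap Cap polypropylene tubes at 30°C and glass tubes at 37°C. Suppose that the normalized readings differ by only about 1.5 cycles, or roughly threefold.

**1. Would that reading show that the stock responds weakly to temperature?**

No. Certain lots of these tubes induce vapA at 30°C. A strong one multiplies the baseline transcript by about 70, so the usual 200-fold contrast becomes 200/70, or about three. A normal stock could give exactly this reading, and normalization cannot correct it because the extra mRNA is real.

**2. How should he prepare the low reference?**

He should use glass from the starter onward. An overnight culture at 30°C and pH 7 is diluted to OD600 0.1 in 3 mL of brain heart infusion, then grown in a glass tube for 18 hours at 30°C and 200 rpm. Rinsing the plastic or changing vendors is no dependable substitute.

**3. What would justify returning to disposables?**

The particular lot must match 30°C glass in his RT-qPCR. One starter should seed at least three tubes of each material at 30°C, plus a glass positive at 37°C, all read at 18 hours. Even a passing lot needs a glass control alongside it thereafter. For the present question, he should use glass in both shakers.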